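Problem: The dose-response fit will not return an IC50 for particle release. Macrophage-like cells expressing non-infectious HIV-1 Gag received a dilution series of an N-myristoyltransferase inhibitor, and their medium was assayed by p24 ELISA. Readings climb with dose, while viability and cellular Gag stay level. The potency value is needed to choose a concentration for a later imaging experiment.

Fit the curve to pelleted Gag. At each nontoxic dose, spin cleared medium through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets, divide each signal by matched vehicle, and find the dose giving 0.5.

ELISA on whole medium includes soluble Gag, which apparently leaves cells when assembly is blocked. Total p24 can therefore roughly triple as particles become undetectable, and refitting those readings cannot give potency against release. The size of the rise is uncertain beyond one engineered line, so measure both quantities in yours.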